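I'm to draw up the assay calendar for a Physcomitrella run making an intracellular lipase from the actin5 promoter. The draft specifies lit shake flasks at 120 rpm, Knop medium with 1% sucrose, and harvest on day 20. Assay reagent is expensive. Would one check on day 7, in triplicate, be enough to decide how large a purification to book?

That would have an early reading vouch for a much later harvest. If anything in the culture erodes product gradually, replication will only make me more confident of the wrong number.

The sucrose is just such a thing. In this system, product can look normal after a week in 1% sucrose and be gone by day 20. No one knows why. I'd be booking a column for protein that might no longer exist, and healthy caulonema wouldn't warn me: sugar and auxin both induce it, but only auxin raises product.

So the medium has to change before the calendar. I'll omit sugar, including glucose, which also loses product without improving growth. I'll run three untreated flasks and three with 10 µM 1-naphthaleneacetic acid to test auxin itself. Assays go on days 7, 14 and 20, with fresh weights, and I'll size and time the purification from the highest total yield.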